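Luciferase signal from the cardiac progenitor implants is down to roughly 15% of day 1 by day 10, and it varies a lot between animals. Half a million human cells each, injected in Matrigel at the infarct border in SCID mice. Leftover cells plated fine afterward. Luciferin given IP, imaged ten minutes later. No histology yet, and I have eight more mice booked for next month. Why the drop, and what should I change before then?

Most likely the cells are dying in the ischemic border, and 15% remaining at day 10 is common for cardiac grafts. Plating well shows only that they were healthy going in. The scatter probably reflects delivery and imaging as well.

1. Ischemia, inflammation and loss of attachment kill many cells within days. Try heat shock at 43°C for 30 minutes the day before, plus a prosurvival mix including IGF-1, cyclosporine A and a caspase inhibitor. Keep time on ice short and consistent.
2. Leakage and placement vary between hearts. Give two or three slow injections of about 5 µL through a chilled 30G needle at a shallow angle into viable border muscle, pausing before withdrawal.
3. IP luciferin uptake is erratic, and the peak shifts as perfusion changes. Give 150 mg/kg subcutaneously, image every few minutes for 30 to 40 minutes and use peak flux, keeping shaving and positioning consistent.
4. SCID mice retain NK cells and macrophages that attack human cells. Switch to NSG if you can, or deplete NK cells with anti-asialo GM1.
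5. The reporter may be silenced during differentiation, especially with a CMV promoter. Check signal per cell over ten days of differentiation in culture, and change promoter if it falls.

Before next month, get histology from your brightest and dimmest hearts, ideally just after a full luciferin time course. Stain for human nuclei or Ku80, luciferase and CD68. Few human cells confirms real loss, while plenty in a dim heart points to substrate delivery or silencing. Macrophages alone won't prove rejection in an infarct.

With only eight mice, I'd use one improved protocol throughout and image at a few hours, then on days 1, 3, 7, 10 and 21. Initial scatter implicates delivery, an early fall suggests ischemic death, and continuing decline suggests immune clearance. If too few cells persist, try small aggregates or an epicardial fibrin patch.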